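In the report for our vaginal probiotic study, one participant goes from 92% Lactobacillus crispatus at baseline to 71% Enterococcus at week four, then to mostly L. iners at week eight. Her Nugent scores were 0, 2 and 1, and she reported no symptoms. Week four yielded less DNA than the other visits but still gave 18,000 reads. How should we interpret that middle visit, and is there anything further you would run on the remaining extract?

I would treat week four as a probable dip in lactobacilli, with Enterococcus dominant in what may be a small community. When total load falls, a modest population can reach 71%, and 18,000 reads says little about biomass. Communities dominated by Enterococcus most often score 0–3, so her 2 is no reason to doubt the profile or assume lactobacilli stayed dominant. Nugent scoring ignores cocci, and a few Lactobacillus-like rods per field can give that score. The later shift to L. iners also fits recovery from a disturbance.

Given the lower yield, I would check these in order:

1. Run total 16S qPCR on all three visits and the extraction blank, including a 1:10 dilution to detect inhibition. A load near the blank makes the profile unreliable.
2. Run Enterococcus and Lactobacillus qPCR, ideally by species. A rise in Enterococcus copies supports expansion, whereas low copies with falling lactobacilli indicate a mainly proportional change.
3. Reread the slide, counting rods and cocci separately. Plentiful Gram-positive cocci support the result, while plentiful rods alone suggest poor sampling, a swap or growth in transit.
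4. Look for the same Enterococcus variant in blanks, neighbouring wells and the probiotic, since some products contain E. faecium.
5. Ask about antibiotics, bleeding, sex and delayed freezing around that visit.

If extract is scarce, prioritise the qPCRs. Should doubt remain, extract a backup swab, because resequencing the same DNA would reproduce any contamination already in it.

Keep the visit unless you find a technical fault, and analyse with and without it. Alone, it shows neither infection nor a probiotic effect.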